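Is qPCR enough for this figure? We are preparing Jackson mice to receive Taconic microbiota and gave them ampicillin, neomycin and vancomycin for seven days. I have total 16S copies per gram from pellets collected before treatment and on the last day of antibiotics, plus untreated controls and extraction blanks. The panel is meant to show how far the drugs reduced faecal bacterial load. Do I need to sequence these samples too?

Your qPCR is the right measurement for that panel.

Total copies become misleading when people use their recovery after antibiotics as evidence that a transplant took. Surviving residents can refill the gut within about four days of withdrawal, so successful and failed transfers can give the same total. Your treated samples were collected while the mice were still on the drugs, before any donor material, and your claim concerns quantity alone. There is no recovered population whose origin needs explaining.

Analyse them in the usual way. Check the standard curve, and run a dilution or spike-in to rule out inhibition. For each mouse, calculate log10 of baseline copies per gram minus log10 of final copies per gram. Plot those reductions beside the untreated controls, and account for shared cages in the statistics. Where a final reading is below your quantification limit or close to the blanks, report the reduction as a lower bound.

Describe the outcome as reduced bacterial DNA load, since qPCR also detects dead cells. Standard amplicon sequencing gives proportions and would not improve this estimate.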